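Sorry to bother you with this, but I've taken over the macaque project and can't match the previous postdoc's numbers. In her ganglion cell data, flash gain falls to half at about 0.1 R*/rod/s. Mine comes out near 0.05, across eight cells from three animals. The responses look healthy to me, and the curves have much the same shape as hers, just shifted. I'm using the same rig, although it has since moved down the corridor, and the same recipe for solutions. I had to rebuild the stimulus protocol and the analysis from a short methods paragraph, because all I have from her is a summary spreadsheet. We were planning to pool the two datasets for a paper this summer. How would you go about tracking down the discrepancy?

My best bet is the light calibration, since a twofold shift with the same shape is just what a scaling error produces. Remeasure power, spectrum and spot area at the retina's position, and measure each neutral density filter with your LED, as the move may have changed the optics. Then check the conversion to R*/rod/s. A different assumed rod collecting area could explain the whole gap.

The quickest clue is absolute gain at the top of the curve, if her spreadsheet lists it. If you underestimate both flashes and backgrounds twofold relative to her, your gain per R* will look twice hers. If the gains match, check the background channel alone, then the protocol.

There, the main suspect is flash strength, because saturating flashes compress the dark response and push the halfway point higher. Normalizing to darkness could also contribute. In On parasol cells, dark gain starts slightly below maximum and may rise after backgrounds, so using later dark blocks can lower the halfway point. Refit both datasets without the dark points, leaving maximum gain free. Reanalyze your cells using your strongest and weakest flashes, peak and integrated responses, and fixed and free fit exponents. Compare cell types and eccentricities too, and look at values by animal, since with three animals some of the gap could be sampling.

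Ask her for one raw file, her block order and her calibration constants, and search the rig computer for old settings. Pool once you can apply a documented correction. Otherwise, report the datasets separately or include dataset as a factor, without rescaling to force agreement. Yours may well be the right number.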